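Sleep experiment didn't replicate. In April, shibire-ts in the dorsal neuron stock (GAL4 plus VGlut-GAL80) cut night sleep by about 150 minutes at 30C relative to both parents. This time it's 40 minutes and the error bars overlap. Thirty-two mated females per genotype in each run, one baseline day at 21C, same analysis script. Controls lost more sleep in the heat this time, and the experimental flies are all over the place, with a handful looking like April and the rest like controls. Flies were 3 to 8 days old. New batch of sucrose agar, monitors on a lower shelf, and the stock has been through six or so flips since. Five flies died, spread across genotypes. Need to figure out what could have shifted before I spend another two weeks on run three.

My best bet is that the driver stock is now mixed. A handful of April-like flies among control-like ones is what I'd expect if only some inherited the GAL4, and six flips is enough for contamination or a segregating chromosome to spread. Losing GAL80 fits less well, since broader shibire expression should add phenotypes. I'll check markers and balancers in both parent stocks, then PCR about twenty single flies for GAL4 and GAL80, plus any saved from run two. Balanced carriers will still be positive, so I also need to check how I selected the progeny. If the stock is mixed, I'll go to a backup or rebuild from verified single pairs.

That wouldn't explain the controls losing more sleep, so the shelf is next. A warmer spot would cut control sleep and squeeze the difference, while uneven heat could leave some flies short of a full block. I'll put loggers on both shelves for two days with the real program, one probe inside a tube, and check light and humidity too.

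Food and age come third. Drier or differently made agar could disturb sleep in every genotype, and fresh food and a tighter age range are easy fixes. Five scattered deaths don't worry me.

Today I can plot each fly's change from its own baseline, for both runs, by monitor and position. Responders clustered by position point to temperature, while scattered ones favor genotype. If experimental flies lost as much as in April and only the controls moved, it's mainly the environment. A shift already present at 21C suggests food, light or background.

Run three waits for the PCR and loggers. Then I'll use the April shelf, 4 to 6 day old females, interleaved genotypes, an acclimation day, two baseline days and a recovery day, and freeze each fly afterward. If everything checks out and the effect is still small, I'll treat April as an overestimate and try Kir2.1 with GAL80ts or another silencer before building on it.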